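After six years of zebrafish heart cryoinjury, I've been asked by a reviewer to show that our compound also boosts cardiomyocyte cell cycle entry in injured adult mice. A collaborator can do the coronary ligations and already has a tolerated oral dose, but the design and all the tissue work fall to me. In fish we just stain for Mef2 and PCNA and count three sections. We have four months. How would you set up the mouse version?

I'd compare compound with vehicle after permanent ligation, label cumulatively with EdU into the third week, and count PCM1-positive myocyte nuclei at day 20. Your fish routine would undersample badly, because labeled adult mouse myocytes are usually well below 1% and surrounded by proliferating nonmyocytes.

1. Confirm animal approval covers EdU now, and spend the first month piloting on two or three infarcted hearts. Neonatal heart from an EdU-dosed pup is a good staining control.
2. Aim for 10 to 12 survivors per arm, operating on about 15, aged 8 to 12 weeks. Balance sexes and expect some rupture deaths, especially in males. Randomize after confirming infarction, ideally by echo, and add a few shams.
3. Give compound from day 1 through labeling. Give EdU at 50 mg/kg intraperitoneally every other day from days 2 to 18. Keep the late doses, because myocyte DNA synthesis can be scant in the first week and peak around days 12 to 15. That timing may shift with strain, sex or your compound, hence the broad window. A minipump lasting the whole period gives better coverage if your collaborator routinely implants them.
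4. Arrest hearts in KCl, fix for about four hours in cold 4% paraformaldehyde, cryoprotect and cut at 8 to 10 µm. Test fixation in the pilot because PCM1 is sensitive to it. Keep intestine to verify EdU delivery.
5. Stain for PCM1, WGA and DAPI, with EdU in far red to avoid autofluorescence. Confirm candidates in confocal stacks, since overlying interstitial nuclei are the main false positive. If PCM1 fails, use troponin with WGA.
6. Count blind across eight to ten levels, aiming for at least 10,000 myocyte nuclei per heart. Predefine the border zone, say 500 µm from scar, report remote muscle separately, and treat each mouse as one replicate. Measure infarct size on adjacent sections.

Operate early in month two and count in month three, leaving a month spare. If a myocyte nuclear reporter line is already available, use it for easier identification, but there's no time to breed one.

Add Ki67 or phospho-histone H3 as support, and keep the claim to cell cycle entry, since mouse myocytes often become polyploid without dividing.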